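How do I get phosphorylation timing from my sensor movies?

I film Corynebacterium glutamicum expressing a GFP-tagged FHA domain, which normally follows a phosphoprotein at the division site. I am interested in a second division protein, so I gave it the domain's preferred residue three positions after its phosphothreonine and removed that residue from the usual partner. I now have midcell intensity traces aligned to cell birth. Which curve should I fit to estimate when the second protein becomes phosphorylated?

Best answer: Midcell traces arise from the sensor binding whichever nearby phosphoproteins hold it best. That can depend on surfaces beyond the peptide and on how much exposed phosphothreonine each protein supplies. Your edits may have neither released the usual partner nor captured yours, so a fit could time the wrong protein.

First change each protein's phosphorylated threonine to alanine, separately, in your edited strain. Check cell shape, and confirm that both motif-edited proteins are phosphorylated. Fit only a signal that requires the kinase and your protein's threonine.

If the usual partner still controls it, model the domain with each complete phosphoprotein and seek contacts unique to that partner. Mutate these on the partner, the sensor, and both, checking phosphorylation, sensor levels, and aggregation. Also try FHA domains with other peptide preferences. If they all follow that partner, it may simply offer most of the available sites.

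You could then screen domains or transfer the extra surface with the motif, in cells lacking the old site. Both routes are unproven, so repeat the threonine and kinase controls before extracting timings.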